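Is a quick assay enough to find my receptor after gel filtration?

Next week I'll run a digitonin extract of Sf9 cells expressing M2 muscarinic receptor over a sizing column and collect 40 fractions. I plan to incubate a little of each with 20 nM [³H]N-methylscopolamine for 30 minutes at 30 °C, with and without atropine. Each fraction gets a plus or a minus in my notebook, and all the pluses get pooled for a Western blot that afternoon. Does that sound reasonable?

Yes, half an hour is fine for that job.

Incubation time becomes a concern with this preparation when someone wants a Kd, a capacity, or an equilibrium level of binding. At 30 °C, N-methylscopolamine binding reaches a maximum after about 20 minutes and then declines to a plateau lasting from 9 to 21 hours. An early count overstates the settled level, which is why quantitative work uses an incubation of around 15 hours.

You are recording only a plus or a minus. Counts clearly above the atropine blank show that a fraction contains specific binding sites, and that conclusion stands even if the same tube would read lower tomorrow. Whatever produces the later decline, it does not change which fractions the receptor came out in. Your half-hour reading also falls close to the time when the signal is strongest, which suits a screen.

Run the assay as you describe, mark the fractions that are clearly above their blanks, and pool them for the afternoon's blot.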